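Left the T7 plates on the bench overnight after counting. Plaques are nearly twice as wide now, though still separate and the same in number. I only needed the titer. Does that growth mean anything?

No, that's normal for T7, and your titer stands. Unlike many phages, it keeps multiplying on an aging lawn, even at room temperature, so its plaques go on widening. The unchanged number shows that you didn't miss any late ones, so use your original count.

If you ever need to count later, put the plates at 4°C to keep the plaques from merging.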